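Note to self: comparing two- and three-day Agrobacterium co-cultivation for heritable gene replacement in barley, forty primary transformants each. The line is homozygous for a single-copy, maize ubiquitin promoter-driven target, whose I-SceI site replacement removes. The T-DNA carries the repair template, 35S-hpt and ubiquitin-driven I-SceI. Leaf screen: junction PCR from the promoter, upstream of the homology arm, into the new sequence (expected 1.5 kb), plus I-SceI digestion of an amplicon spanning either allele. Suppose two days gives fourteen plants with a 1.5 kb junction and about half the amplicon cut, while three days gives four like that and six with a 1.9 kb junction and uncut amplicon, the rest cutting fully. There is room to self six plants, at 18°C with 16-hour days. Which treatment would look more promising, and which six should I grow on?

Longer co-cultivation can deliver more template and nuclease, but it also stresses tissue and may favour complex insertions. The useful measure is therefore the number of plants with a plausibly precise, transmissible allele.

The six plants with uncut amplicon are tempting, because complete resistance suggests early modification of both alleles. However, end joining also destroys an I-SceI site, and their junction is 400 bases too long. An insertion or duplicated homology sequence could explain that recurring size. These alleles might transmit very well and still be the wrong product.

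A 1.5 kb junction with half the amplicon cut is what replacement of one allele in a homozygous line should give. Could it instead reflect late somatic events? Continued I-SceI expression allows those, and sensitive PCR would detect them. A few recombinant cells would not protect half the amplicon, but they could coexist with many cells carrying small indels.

Since the goal is inheritance, each class should be judged by what its gametes could carry. A half-cut plant may have a germline that was never modified, and its junction need not come from the target, because the T-DNA also carries the ubiquitin promoter that the upstream primer recognizes. A fully resistant plant has probably lost both sites early, so it should transmit altered alleles. One could be a replacement with an end-joined flank, which would explain the longer band, although both could be simple indels.

Which gamble pays more often is a matter of experimental record, not something these patterns prove. That record, though small, favours the fully resistant plants. They can pass on true, one-sided replacements despite an oversized junction, while half-cut plants with the expected band frequently pass on no replacement. The growth conditions are ordinary for barley and do not affect the choice.

Three days therefore looks more promising, pending progeny tests. Grow on its six plants with uncut amplicon and a 1.9 kb junction. Genotype twelve offspring each, which gives about a 97% chance of including a replacement homozygote from a nonchimeric heterozygote. Confirm the location and both ends by DNA blotting before crediting the treatment with any event.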